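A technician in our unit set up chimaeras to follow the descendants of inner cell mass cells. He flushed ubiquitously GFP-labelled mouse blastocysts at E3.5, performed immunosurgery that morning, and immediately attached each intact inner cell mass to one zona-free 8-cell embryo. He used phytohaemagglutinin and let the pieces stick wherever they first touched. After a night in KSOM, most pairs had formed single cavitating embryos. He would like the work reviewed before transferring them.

The pairing was sound, and he can proceed with the transfer. A reviewer would have reason to question the point of contact if the donors had been about a day older. By roughly E4.5, primitive endoderm has sorted into a polarised sheet on one side of the inner cell mass. That sheet must be placed against the host, because when left facing out it occupies surface that should become trophectoderm. The resulting embryos can implant yet fail to reach term.

These inner cell masses were isolated and used at E3.5, when epiblast and endoderm precursors are still intermingled. There was no sheet to point in either direction, and the host can enclose the donor from any side. Aggregates of this kind can give live chimaeras. His ubiquitous GFP is suitable for tracing descendants, and he has no need for an endoderm reporter.

He should transfer the embryos to the oviducts of day-one pseudopregnant females at about 24 hours after aggregation, then score GFP contribution at his chosen stage.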